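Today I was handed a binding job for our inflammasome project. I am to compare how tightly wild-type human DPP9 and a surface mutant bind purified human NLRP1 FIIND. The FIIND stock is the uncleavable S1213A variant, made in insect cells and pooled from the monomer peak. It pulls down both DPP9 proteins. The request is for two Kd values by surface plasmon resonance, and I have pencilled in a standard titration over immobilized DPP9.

Do I need any other component? I would if the goal were ternary complex. Autocleaved FIIND keeps hold of its UPA, so free UPA has to be expressed separately, for instance behind SUMO. Otherwise, a promising pull-down reflects only a weak pair that separates during SEC–MALS.

Here, however, the FIIND is uncleavable, and its own affinity is what I was asked for. Nothing in this experiment relies on UPA release. The binary interaction is the intended measurement, so the standard titration stands.

I will immobilize similar amounts of each DPP9 and inject FIIND from about 0.1 to 30 µM, bracketing the expected wild-type Kd of 2–4 µM. Exchange should be fast, so I will use plateau responses after subtracting the reference surface and buffer blanks. I will fit R = Rmax × F/(Kd + F), where F is the injected FIIND concentration.

Labs do not all agree about this system, so I will check that my own curves approach saturation and extend the range if necessary. I will label both values as binary affinities.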